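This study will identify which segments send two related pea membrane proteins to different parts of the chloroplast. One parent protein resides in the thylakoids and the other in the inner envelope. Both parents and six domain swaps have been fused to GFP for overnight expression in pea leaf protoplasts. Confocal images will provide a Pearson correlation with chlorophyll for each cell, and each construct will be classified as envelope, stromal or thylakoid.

Score envelope retention in dark-incubated cells, and judge thylakoid delivery in illuminated cells. Darkness permits import but can halt the onward step, usefully reducing the first question to retention versus release. Used alone, however, it could make a fully competent swap appear to lack a thylakoid signal.

Donors will grow on a reversed cycle with 12 hours of light, placing the incubation within their day. Each washed transfection will be divided in W5 and kept for 12 hours at 22 °C, either dark or at growth light intensity. An inner envelope marker will be co-transfected, and a soluble stromal marker will be run in both arms. We will calculate correlations with chlorophyll and the envelope marker for approximately 16 cells per arm.

Constructs that follow the envelope marker will count as retained. Those that are stromal in darkness will count as released, and also as delivered if light shifts them onto chlorophyll without shifting the stromal marker. Because support for the light requirement comes from one Arabidopsis protein, the pea thylakoid parent will test its relevance here. Claims of insertion will await biochemistry.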